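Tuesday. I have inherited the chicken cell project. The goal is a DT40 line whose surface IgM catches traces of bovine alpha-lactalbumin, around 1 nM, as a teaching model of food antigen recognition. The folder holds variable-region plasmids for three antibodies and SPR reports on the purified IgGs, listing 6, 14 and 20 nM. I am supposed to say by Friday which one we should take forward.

Those numbers describe soluble IgG, and their order could change on a membrane, even with a monomeric antigen. The evidence for that is slim, but I can check directly. I'll express all three as surface IgM beside a nonbinder and gate on equal receptor levels using a Fab. Then I'll titrate antigen, wash quickly and uniformly, and divide background-subtracted signal by its saturated value. An unlabeled chase of labeled antigen gives koff, and 0.693/koff gives the half-life. Occupancy at 1 nM, supported by retention, will overrule SPR. Friday's answer is to clone all three.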